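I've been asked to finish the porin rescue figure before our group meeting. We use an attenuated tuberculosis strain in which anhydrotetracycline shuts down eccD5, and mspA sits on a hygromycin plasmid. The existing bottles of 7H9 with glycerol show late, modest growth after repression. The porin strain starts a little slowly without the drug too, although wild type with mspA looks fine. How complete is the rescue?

That slow start without repression makes me suspect the broth. A conditional ESX-5 strain carrying MspA can be metal-sensitive even then, while wild type with MspA is unaffected. Copper and zinc each inhibit at ordinary 7H9 levels, so both have to go. I'll rerun every strain in homemade base with neither added, keeping iron, which is tolerated, at 40 mg/L ferric ammonium citrate. Rescue is complete if repressed porin cultures match unrepressed controls there while repressed vector cultures stall. Generality across strains is uncertain, so separate copper and zinc add-backs will check ours.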